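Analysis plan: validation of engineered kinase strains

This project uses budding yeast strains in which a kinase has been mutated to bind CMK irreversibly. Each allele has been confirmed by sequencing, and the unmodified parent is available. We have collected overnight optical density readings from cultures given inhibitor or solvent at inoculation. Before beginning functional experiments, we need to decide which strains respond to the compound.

The primary endpoint will be colony growth on agar. Overnight curves will not be grounds for rejecting a strain, because recovery in liquid can begin within about one cell cycle and dominate the fitted rate. Plates can sustain inhibition for days.

We will spot density-matched, threefold dilutions of each strain and its parent, down to separate colonies, on YPD containing either 10 µM CMK or 0.1% DMSO. After two to three days at 30°C, we will score colony size and the last growing dilution against each strain's own solvent control.

A pass requires impaired growth on CMK with an unaffected parent. Nonessential kinases will be judged against a deletion strain under conditions that expose its defect. Ambiguous results will prompt a titration in agar.

The secondary endpoint will be substrate phosphorylation 15 minutes after adding 20 µM CMK in liquid. Longer treatments will use redosing every 20–30 minutes, verified by immunoblot.

Because findings differ among laboratories, we will check each strain's duration of inhibition by sampling through 90 minutes.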